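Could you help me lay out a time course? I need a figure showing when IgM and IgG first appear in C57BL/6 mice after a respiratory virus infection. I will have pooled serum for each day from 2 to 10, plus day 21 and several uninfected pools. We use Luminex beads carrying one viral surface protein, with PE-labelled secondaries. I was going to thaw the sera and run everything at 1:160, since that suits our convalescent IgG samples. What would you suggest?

Heat the sera and run them at 1:20. That change matters more to your figure than anything about the layout.

Unheated mouse serum contains active complement, which suppresses the signal in these assays, by roughly two- to tenfold at 1:20. Your 1:160 suits convalescent samples because abundant IgG can be diluted out of the interference. The first antibody of a response cannot. Early IgG only gets fainter with dilution, and weak IgM remains undetectable in unheated serum anywhere from 1:20 to 1:160, although it shows up at 1:20 after heating. You would risk plotting both onsets late, with a perfectly convincing day 21 sample on the same plate.

Here is the order I would work in.

1. Aliquot each pool, including the uninfected ones, and reserve some unheated material for step 3.
2. Heat the assay aliquots once at 56°C for 30 minutes, then dilute them 1:20.
3. Check the effect in your hands, since labs do not all get the same results. On one plate, run days 3 to 6 and the uninfected pools in two forms, heated at 1:20 and unheated at 1:160. Judge each form against its own negatives. If the early pools stand out more clearly when heated, your usual method is losing sensitivity.
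4. Run the complete heated series for IgM and IgG, with heated uninfected pools at 1:20 alongside.
5. Calculate a cutoff for each isotype from those negatives. Heating raises the cutoffs, so keeping your existing ones could produce false positives and make the onset look too early.
6. Keep day 21 as a positive control, but use it only to show that the reagents work. A strong serum stays positive even when its signal is suppressed.

For the figure, plot the two heated curves with their own cutoff lines, and mark the first day on which each rises above its line.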